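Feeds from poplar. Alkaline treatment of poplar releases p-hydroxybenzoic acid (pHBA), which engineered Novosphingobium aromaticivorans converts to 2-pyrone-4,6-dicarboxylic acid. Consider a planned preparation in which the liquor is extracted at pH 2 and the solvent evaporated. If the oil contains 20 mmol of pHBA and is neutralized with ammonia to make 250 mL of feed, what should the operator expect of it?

Pure pHBA would require about 20 mmol of ammonia. The oil can require about 80 mmol, most likely because it contains other acids, each of which consumes base. This feed can therefore hold roughly 320 mM ammonium alongside its 80 mM pHBA. Conversion at such strength can be poor. The evidence is limited and does not distinguish harm by ammonium from harm by co-extracted organics.

The operator should record the base actually used, assay the substrate and test several dilutions. Absolute ammonium matters as well as the ratio. Add the amounts from feed, medium and pH control, then divide by culture volume. Around 100 mM is a rough warning level for this organism.

Extracting at pH 5.5 with ethyl acetate, back-extracting repeatedly into water and concentrating before neutralization gives a ratio near one with similar recovery. Such feed can convert almost completely at about 44 mM pHBA, although its lower strength may be the main reason. Because this route takes much more work, use dilution when it provides enough product, and try back-extraction when it does not.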